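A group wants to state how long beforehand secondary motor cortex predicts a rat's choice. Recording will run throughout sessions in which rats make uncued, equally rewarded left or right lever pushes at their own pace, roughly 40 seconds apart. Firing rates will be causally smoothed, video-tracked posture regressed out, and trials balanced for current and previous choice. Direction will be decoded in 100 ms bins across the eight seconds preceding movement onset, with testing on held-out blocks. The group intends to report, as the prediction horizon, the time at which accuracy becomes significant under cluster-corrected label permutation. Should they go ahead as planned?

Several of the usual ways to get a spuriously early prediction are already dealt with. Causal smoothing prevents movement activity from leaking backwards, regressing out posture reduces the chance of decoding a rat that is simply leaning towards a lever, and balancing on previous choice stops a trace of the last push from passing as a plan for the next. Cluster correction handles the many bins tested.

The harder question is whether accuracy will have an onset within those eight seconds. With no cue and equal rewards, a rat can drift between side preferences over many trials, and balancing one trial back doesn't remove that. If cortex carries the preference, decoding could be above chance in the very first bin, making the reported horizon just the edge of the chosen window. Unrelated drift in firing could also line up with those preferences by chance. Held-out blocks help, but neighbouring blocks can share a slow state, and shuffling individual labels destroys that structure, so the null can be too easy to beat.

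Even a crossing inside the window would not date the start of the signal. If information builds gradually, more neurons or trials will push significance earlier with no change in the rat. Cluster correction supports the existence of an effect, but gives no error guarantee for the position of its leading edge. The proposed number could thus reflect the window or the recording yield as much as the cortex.

Would even a perfectly measured onset mean prediction? Every window is chosen because a push ends it, so occasions when the same activity came and went without a push are never scored. Suppose activity wanders slowly, and an unrelated trigger releases whichever push it favours at that moment. Left and right trials will differ at movement, and because the wandering is slow they will also differ somewhat earlier. Accuracy will ramp over a period set by how long activity remembers its state, although a reading taken at an arbitrary moment might say little about the next push. Shuffling or shifting labels cannot expose this, since the selected epochs really do differ. The cortex may truly forecast the choice, but this curve could not establish it.

They should keep the recording and replace the main analysis. They should cut past-only windows at regular times throughout each wait, and label each left, right or nothing according to what follows within several horizons. Testing on held-out blocks at natural frequencies, with direction scored separately from timing, they should claim only horizons where neural activity improves the forecast of direction.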